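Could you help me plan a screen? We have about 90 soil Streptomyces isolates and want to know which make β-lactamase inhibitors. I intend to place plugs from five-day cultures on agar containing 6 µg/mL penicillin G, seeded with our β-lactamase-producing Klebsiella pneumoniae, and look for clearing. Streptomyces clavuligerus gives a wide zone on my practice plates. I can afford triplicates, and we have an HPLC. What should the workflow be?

The most important change is to test every isolate at 0, 6 and 60 µg/mL penicillin G before calling it negative. Your dose suits strong clavulanic acid producers but can miss weaker activity, probably because partly inhibited enzyme still destroys enough penicillin to save the lawn. Your strong control cannot expose that gap, and triplicates would only repeat it.

1. Grow the isolates on soy agar. Cut plugs around days 7–8, and earlier and later if you can, since activity may be transient.

2. Pour matched indicator plates with 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar. Put plugs of each isolate on all three.

3. Check that the lawn is confluent at 60 µg/mL and that sterile plugs leave no zone. If growth thins, titrate to the highest dose giving an even lawn. Include a weak producer if you have one.

4. Read the plates together. Zones at both penicillin doses, with none on the drug-free plate, mark a candidate inhibitor. A zone only at 60 suggests a weaker or scarcer one. Clearing without penicillin means an antibiotic, which could hide an inhibitor. Record isolates with no zones as "not detected," giving the medium, culture age and doses.

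5. Extract hits with methanol, since ethyl acetate can leave polar inhibitors behind. Test whether the extracts block nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control.

6. Look for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts. Strains that make none can still give zones, even at the low dose.

Treat 60 µg/mL as a starting point. The evidence for it is narrow, and how often producers are missed is unknown. Counting your confirmed hits that appear only at 60 will show how much it matters in your collection.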